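A loose stool is mostly water, yet a common rehydration score counts all of it as retained. The score is simply fluid drunk minus urine passed. It flatters concentrated milk drinks, whose unabsorbed carbohydrate holds water in the bowel, unless stool losses are measured separately.

Whenever a convenient total bundles the wanted quantity with something else, the wanted quantity looks bigger than it is.

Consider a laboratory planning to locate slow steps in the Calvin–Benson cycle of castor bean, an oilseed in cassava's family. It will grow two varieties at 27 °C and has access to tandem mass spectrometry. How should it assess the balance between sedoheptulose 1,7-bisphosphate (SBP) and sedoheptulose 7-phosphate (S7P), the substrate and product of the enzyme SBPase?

Dividing one calibrated peak by another assumes that everything detected takes part in photosynthesis. Like water that never enters the circulation, material outside the cycle would be counted anyway. In cassava, roughly half the apparent SBP acquires no label from ¹³CO₂. The likely explanation is a separate pool or an indistinguishable molecule, and calibration catches neither. Kinship is only grounds for suspicion, but a similar excess in castor bean would make SBPase look more of a bottleneck than it is.

Since the excess cannot be collected separately, as stool can, the laboratory should measure how much SBP labels. Give both varieties humidified air containing ¹³CO₂ at ambient concentration, and freeze-clamp illuminated leaves between ten seconds and an hour. Most intermediates should reach at least 75–80% enrichment. If SBP does too, its total will serve. If it levels off well below S7P, count only the labelled fraction of each, and publish that estimated ratio alongside the uncorrected one.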